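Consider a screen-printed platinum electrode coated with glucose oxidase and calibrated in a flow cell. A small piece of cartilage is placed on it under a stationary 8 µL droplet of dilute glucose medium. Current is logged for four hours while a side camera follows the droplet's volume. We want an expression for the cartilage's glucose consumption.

Start with what generates current, which is oxidation of enzyme-made hydrogen peroxide. A stationary droplet can retain peroxide, so dividing by the flow slope S can overstate glucose. That shortcut is reasonable only when an enzyme-free electrode shows little signal and cartilage-free droplets read correctly, allowing for evaporation.

When peroxide matters, two balances are needed. In a well-mixed droplet, enzyme and tissue remove the glucose amount g with first-order constants kE and kS:

g = g0·exp(−kt), where k = kE + kS.

The peroxide amount p is produced and cleared:

dp/dt = kE·g − kP·p.

Background-subtracted current I follows p/V, so y = I·V/V0 follows p despite evaporation. Integration gives:

y = a·exp(−kP·t) + c·exp(−kt).

Glucose depletion therefore appears in an exponent. Measure kP in a still, peroxide-only droplet, then fit k. A thin coating collecting half its peroxide at two electrons each gives kE ≈ S/(F·V0), with F being Faraday's constant. Consumption is then (k − kE)·g.

This derivation neglects cellular peroxide removal and has little validation, so confirm it by assaying recovered droplets.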